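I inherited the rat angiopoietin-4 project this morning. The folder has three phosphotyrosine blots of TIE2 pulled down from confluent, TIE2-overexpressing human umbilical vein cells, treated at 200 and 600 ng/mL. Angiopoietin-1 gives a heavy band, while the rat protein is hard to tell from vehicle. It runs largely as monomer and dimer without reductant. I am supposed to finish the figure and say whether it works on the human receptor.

What would I see if it worked only weakly? Such small oligomers might phosphorylate a few spots along cell borders, and lysis would mix those with all the idle receptor. I would get these same blots. The heavy angiopoietin-1 band only tells me that I can detect a strong agonist, and more doses might leave me equally uncertain.

So I need the phospho-to-total TIE2 ratio at the borders themselves. I'll seed coverslips, wait for confluence and give both doses for an hour. Vehicle and angiopoietin-1 stay, and I'll add angiopoietin-2 to show recruitment with little activation. Then I'll fix, label pTyr992, total TIE2 and nuclei, and hold exposure constant below saturation.

I shouldn't trust myself to pick borders fairly, so I'll code the slides and draw several hundred per condition with phospho switched off. Both channels get background-subtracted before I divide. Three independent runs will be my replicates.

A repeatable rise means weak, junction-localized agonism. I'll write "inactive under these conditions" only if imaging is negative with working controls. Precedent is slim, so I'll check that soluble TIE2 blocks any increase.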